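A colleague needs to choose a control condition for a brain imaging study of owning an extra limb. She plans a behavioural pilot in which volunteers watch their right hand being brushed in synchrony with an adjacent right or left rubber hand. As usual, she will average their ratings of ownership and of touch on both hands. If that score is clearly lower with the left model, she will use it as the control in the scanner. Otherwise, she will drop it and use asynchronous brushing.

This rule could make her discard a good control. A left model reduces ownership, but people continue to give high ratings for touch on both hands. The average will understate the ownership difference and may show no clear effect. Because pooling does detect the illusion against asynchronous brushing, her fallback could then look better partly because of the scoring.

The imaging study concerns ownership, so the pilot should score it separately and treat it as primary. She should include a side-neutral statement, such as "The rubber hand belonged to me," and keep the left model beside the brushed hand, away from the felt position of the hidden left hand, where it could feel owned. About 25 volunteers will give 80% power at a rough planning effect of dz = 0.6.

She should then run a paired test on ownership alone. If ownership is clearly lower with the left model, she should take that control into the scanner even with high touch ratings. If it is not, she should use asynchronous brushing.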